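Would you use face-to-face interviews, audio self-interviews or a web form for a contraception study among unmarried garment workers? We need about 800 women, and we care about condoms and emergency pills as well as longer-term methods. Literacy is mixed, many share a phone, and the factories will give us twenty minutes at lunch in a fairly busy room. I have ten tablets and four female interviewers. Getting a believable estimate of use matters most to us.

I'd use audio self-interviews on the tablets, with your interviewers handling consent and helping. Unmarried women are unlikely to disclose use within earshot of colleagues, and a web form would exclude poor readers and expose those sharing phones.

1. Sample randomly from worker rosters, and keep supervisors out of recruitment. Take consent beforehand, and present it as a women's health survey, explaining the content privately. Including some married workers stops participation from marking anyone out.

2. Aim for ten to twelve minutes, roughly 25 to 30 questions including practice items. Use headphones, a recorded female voice, neutral colour or shape buttons, and replay and skip options. Seat women with their backs to a wall and fit privacy filters.

3. Ask everyone about each method by its local name, with a short description. Even implants and injectables can be missed by a general question, though not everywhere, so check in your pilot by asking one before the list. Don't filter on admitting to sex, which loses users. "Current use" misses condoms and emergency pills, so ask about both over the past three and twelve months, and at last sex.

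4. Plan on one sitting per lunch. Eight to ten completions daily means 80 to 100 working days, so negotiate staggered breaks now. Provide food, collect no names on the tablets, and encrypt the data.

5. Pilot with 30 to 40 women, including the weakest readers, checking comprehension, timing and whether they felt private.

With 800 women, an estimate near 20% has a margin of about three percentage points, or four if clustering doubles the variance. Report use among all women and among those reporting sex, and expect some under-reporting to remain.

Face-to-face interviews are better if the pilot shows women struggling with tablets and you can get a private place away from work. Sensitive answers can then go on a picture card into a sealed box. If you can afford it, randomise some women to that approach as a comparison, though only large differences will show. A web form suits only follow-up of literate women with their own phones.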